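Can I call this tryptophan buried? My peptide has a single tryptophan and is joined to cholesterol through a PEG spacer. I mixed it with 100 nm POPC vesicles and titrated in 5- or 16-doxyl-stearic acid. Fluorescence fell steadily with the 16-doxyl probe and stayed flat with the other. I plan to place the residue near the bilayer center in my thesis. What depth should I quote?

**Best answer:** Quote none. Buried tryptophans usually respond to both probes. Yours could be on the surface, probably quenched by the mobile 16-doxyl group snorkeling up to the interface.

Titrate acrylamide with and without vesicles, exciting at 290 nm, and fit unquenched over quenched intensity to I₀/I = 1 + Ksv[acrylamide]. Compare emission spectra too. Burial should sharply lower Ksv and usually shifts emission blue. Free peptide also looks exposed, so confirm binding separately, for example with di-8-ANEPPS. If bound peptide stays accessible and emits near 350 nm, place its tryptophan at the headgroups.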